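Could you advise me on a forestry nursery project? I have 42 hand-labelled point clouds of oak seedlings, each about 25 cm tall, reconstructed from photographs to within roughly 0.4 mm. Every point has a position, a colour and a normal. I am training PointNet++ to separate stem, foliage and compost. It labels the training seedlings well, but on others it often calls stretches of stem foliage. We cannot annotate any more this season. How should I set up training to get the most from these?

Start by searching for the right amount of coordinate jitter, going far beyond your reconstruction error. Noise of 0.4 mm is under 0.2% of seedling height and will probably leave the network free to memorise positions. Noise of 1-3 cm may push it towards colour and normals, and can add something like fifteen points of stem F1.

Reserve validation and test seedlings, scale every cloud to height one, and calculate normals first. Each time a training cloud loads, add independent Gaussian noise to x, y and z, with clipping switched off. Colours, normals, labels and evaluation clouds stay as they are.

Run standard deviations of 0, 0.02, 0.04, 0.08 and 0.12 with several seeds each. The larger settings will make your oaks unrecognisable, which is no reason to drop them. Judge by validation stem F1, since the class average dilutes the change. Go higher if it is still improving, then pick a value inside the plateau.

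Evidence for this is narrow, so check that validation loss stops climbing and confirm on your test seedlings.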